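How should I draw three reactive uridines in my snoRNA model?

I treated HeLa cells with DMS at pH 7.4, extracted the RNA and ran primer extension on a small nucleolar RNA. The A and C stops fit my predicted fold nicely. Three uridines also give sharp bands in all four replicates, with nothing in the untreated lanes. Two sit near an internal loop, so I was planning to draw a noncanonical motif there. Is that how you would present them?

Keep all three in your reported profile, and test them for pseudouridine before drawing that motif. Pseudouridine sequences as U but appears to react more readily with DMS, so your bands may need no unusual fold. Build restraints from A and C, marking G and U as missing only in the folding input.

Take about 30 micrograms of total RNA that has never seen DMS. Treat it with 0.17 M CMCT, a carbodiimide, in denaturing urea-bicine-EDTA buffer near pH 9 for 10 minutes at 37 °C. Precipitate, then incubate for four hours at 37 °C in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4. Adducts come off G and ordinary U but stay on pseudouridine. Extend your primer beside a control lacking CMCT.

A matching CMCT-dependent stop means the site is probably an accessible pseudouridine. A clean negative leaves an unusual local environment plausible.

The link rests on limited evidence and labs report mixed results, so check each site. Until then, write "possible pseudouridine" and give local environment as the alternative.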